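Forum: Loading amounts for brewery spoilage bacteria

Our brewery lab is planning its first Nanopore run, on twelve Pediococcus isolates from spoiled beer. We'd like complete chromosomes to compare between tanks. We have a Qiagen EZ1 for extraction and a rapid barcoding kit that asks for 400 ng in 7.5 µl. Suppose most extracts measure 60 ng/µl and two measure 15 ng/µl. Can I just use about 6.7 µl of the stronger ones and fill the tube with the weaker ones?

Best answer: Those volumes would give you inhibited libraries, and you could easily blame the poor yield on your isolates. More than 2 µl of EZ1 eluate inhibits rapid library preparation from bacterial DNA. The basis is hands-on experience rather than a documented comparison, but set your volumes by it.

Your stronger extracts supply 120 ng in 2 µl. Roughly 125 ng of unpurified DNA can close a chromosome in Salmonella, where this is established for one strain using SQK-RBK004 and R9.4.1. For Pediococcus, take that as your starting amount.

The weaker pair supply only 30 ng in 2 µl, far down in the untested range, so clean those. Add 1× AMPure beads, flick to mix, wash as the manufacturer directs and air-dry for up to 20 minutes. Elute in 20 µl of water and repeat the Qubit reading.

Load the two cleaned samples at up to 400 ng in 7.5 µl, and load each of the other ten as 2 µl of eluate plus 5.5 µl of water.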